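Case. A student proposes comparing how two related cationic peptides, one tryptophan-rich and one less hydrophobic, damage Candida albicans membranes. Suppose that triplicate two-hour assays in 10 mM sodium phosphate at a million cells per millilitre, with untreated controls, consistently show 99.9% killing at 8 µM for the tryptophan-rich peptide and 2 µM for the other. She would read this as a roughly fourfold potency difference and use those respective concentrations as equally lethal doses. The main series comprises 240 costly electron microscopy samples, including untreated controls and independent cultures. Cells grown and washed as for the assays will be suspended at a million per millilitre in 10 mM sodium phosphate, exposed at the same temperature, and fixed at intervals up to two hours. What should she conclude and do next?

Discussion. My first question is whether doses measured in a killing assay will still mean the same thing in the microscopy tubes. Cationic peptides bind heavily to cells, so a lethal concentration can fail when the suspension is made denser to give a good pellet, and a more hydrophobic peptide could be depleted to a different extent. But she is keeping a million cells per millilitre, so the amount of peptide per cell is unchanged. Salt and growth state could also shift the two potencies unequally, yet the buffer, growth, washing and temperature all match, and the exposure ends at the same two hours.

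Could the fourfold difference itself mislead her? The tryptophan-rich peptide might self-associate or stick to surfaces, leaving less available to act. That would affect an explanation of its lower potency, but she needs only the added concentration that produces a given kill under these conditions, and she has measured that. Clumping can lower colony counts without killing, though it is a strained explanation for a consistent thousandfold fall in such a dilute suspension. If she used twofold dilutions, the ratio is somewhat coarse, which her word "roughly" already allows for.

I also wonder whether equal killing at two hours hides different speeds. It could, so she cannot assume that cells fixed at an early interval are equally dead in both arms. However, she is matching doses by their final outcome, and how the visible damage develops on the way there is what the time series is meant to show. Untreated controls cover damage from the dilute buffer and from processing, while independent cultures cover biological variation.

None of these doubts gives me a reason to delay, even with 240 expensive samples, because the calibration was done in the conditions she will use. I am confident she can conclude that the less hydrophobic peptide is roughly four times as potent in this assay. She should run the series as planned, with 8 µM of the tryptophan-rich peptide and 2 µM of the other.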